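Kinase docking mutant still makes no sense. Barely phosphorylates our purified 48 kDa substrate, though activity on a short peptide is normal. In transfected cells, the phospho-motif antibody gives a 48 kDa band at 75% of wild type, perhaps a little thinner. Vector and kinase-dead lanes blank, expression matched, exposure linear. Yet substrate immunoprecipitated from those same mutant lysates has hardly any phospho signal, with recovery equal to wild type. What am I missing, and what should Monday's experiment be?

Most of the 48 kDa lysate band is probably a different protein. A phospho-motif antibody sees many of your kinase's targets, and one that doesn't need docking would still be phosphorylated by the mutant, just as the peptide is. The blank controls show that the band requires kinase activity, but don't identify it. The thinner band could be a doublet that has lost one member. Your purified protein and IP results agree that your substrate needs docking.

On Monday, immunodeplete the substrate from wild-type and mutant lysates:

- Take about 300 µg of each, with phosphatase inhibitors, through two rounds of substrate IP, alongside a control IgG.
- Run equivalent amounts of input and unbound material, plus the eluates, on a long 10% gel until 48 kDa is well down it.
- Blot for the phospho-motif and total substrate, aiming for at least 90% depletion. Use a light-chain-specific or conformation-specific secondary, since heavy chain runs at about 50 kDa.

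There are three informative outcomes:

- If the mutant's band stays in the supernatant after the substrate has gone, it is another protein. The wild-type band should fall to roughly the mutant level.
- If substrate also stays behind, depletion is incomplete or your antibody misses a modified or complexed pool. Boil in 1% SDS, dilute tenfold into Triton buffer and repeat with another antibody or a tag.
- If the signal disappears from both beads and supernatant, you're losing phosphate during the IP. This is less likely if the wild-type signal survives, and the same denaturing lysis should fix it.

If depletion won't go to completion, knock down the endogenous substrate or, if it is transfected, omit its plasmid. A GFP fusion would also move it to about 75 kDa, clear of the other band.

Check your kinase construct's size too, because if it runs near 48 kDa, autophosphorylation is the obvious candidate. From here on, quantify phospho over total substrate in the IP.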